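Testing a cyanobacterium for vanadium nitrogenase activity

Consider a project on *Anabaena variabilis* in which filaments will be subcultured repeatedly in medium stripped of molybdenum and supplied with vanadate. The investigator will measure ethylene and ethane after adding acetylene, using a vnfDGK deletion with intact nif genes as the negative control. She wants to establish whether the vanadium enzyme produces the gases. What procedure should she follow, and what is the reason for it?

She must first find out whether her control is inactive. Mo-starved *Azotobacter vinelandii* supplied with vanadate makes both gases at about parental levels even when both alternative nitrogenases are deleted. Ethane is thus insufficient to identify a Vnf protein. The effect is not established in other species, so her strain needs its own test.

Its cause is less certain than its occurrence. The starved *Azotobacter* mutant accumulates much more NifDK than its parent. That protein may incorporate the vanadium cofactor, but this is unproven. Residual Mo in ordinary NifDK could contribute, although the ethane and very low cellular Mo argue against it explaining everything. The test is useful whichever explanation holds.

These steps work in *Azotobacter*. Lighting, growth medium, ammonium supply and derepression must be checked for suitability in the cyanobacterium.

1. Check genotypes by PCR, and probe derepressed cells for NifDK, VnfK and VnfG by immunoblot.
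2. Remove trace Mo from nitrogen-free, molybdate-free medium containing 1 µM vanadate by an hour's incubation with Mo-starved wild-type cells. For the ammonium version, follow with 28 mM ammonium acetate and a second hour. Spin out the cells and filter into polypropylene.
3. Subculture at least three times in the ammonium version, since cells store Mo. Wash, resuspend at OD600 0.3 in the nitrogen-free version, and allow 8 hours at 30°C. Measure cellular Mo by ICP-MS.
4. Run deletion and parent both with and without 1 µM Mo, together with cell-free vials and a strain lacking Mo-nitrogenase.
5. Shake 5 mL samples with 1.5 mL acetylene in sealed 26 mL vials at 30°C for 30 minutes.
6. Analyse 500 µL of gas on Porapak N (50–80 mesh) at 60°C, confirming that ethane at about half a percent of the ethylene would be detected.

She should keep the control if, after depletion, it gives only background while the parent is active. If it reduces acetylene, she should abandon it as a blank and seek independent evidence before naming Vnf as the source.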